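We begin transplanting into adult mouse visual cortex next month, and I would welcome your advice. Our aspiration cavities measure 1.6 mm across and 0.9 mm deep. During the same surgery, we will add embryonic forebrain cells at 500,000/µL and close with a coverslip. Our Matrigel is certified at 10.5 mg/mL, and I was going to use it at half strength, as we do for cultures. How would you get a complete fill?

The most useful change is to cut the Matrigel to one fifth of the carrier. Half strength satisfies the general rule of at least 3-4 mg/mL, but dense grafts in small cavities can set below that. Even 1:2 and 1:3 mixtures tend to fill unpredictably and leave spaces beside the host.

1. Combine 10 µL Matrigel with 40 µL medium on ice, giving 2.1 mg/mL, and use enough to bring your pellet to the intended density. This recipe has been used with VEGF at 20 ng/mL and methylprednisolone, whose separate contributions are unknown.
2. Irrigate until bleeding ceases, usually after 5-20 minutes.
3. Dispense π × 0.8² × 0.9, or about 1.8 µL. Have another 0.5 µL ready as tissue takes up fluid.
4. Leave it to gel for 10-30 minutes before closing. Liquid at ten minutes may simply need longer.

The ratio is only lightly supported and has not suited every lab. Run a few animals each at 1:3, 1:4 and 1:5, then assess size, consistency and wall contact on day 14. Also check vessel density against the other hemisphere, as 1:5 may give smaller grafts with more vessels. If grafts set but leave spaces, try diluting first.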